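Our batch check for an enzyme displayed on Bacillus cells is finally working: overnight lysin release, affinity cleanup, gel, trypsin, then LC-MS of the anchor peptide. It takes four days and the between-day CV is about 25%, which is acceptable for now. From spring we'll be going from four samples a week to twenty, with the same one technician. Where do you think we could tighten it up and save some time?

I'd drop the gel first, since it probably costs the most hands-on time and adds variability. Two days is a realistic target.

- Do the cleanup on magnetic beads in a plate, wash into detergent-free 50 mM ammonium bicarbonate and digest on the beads (1:20 trypsin, 37 °C, three hours). If background is high, elute and use SP3.
- Compare two, four and 16 hours of lysin. Keep overnight if it suits the schedule, as it costs no labour.
- Run two batches of ten, each with a frozen reference aliquot, using a short targeted LC-MS method.

Before switching, split six samples between both workflows, including a poor batch. Check that your peptide is specific to the wall-linked form, because the gel may have been removing unanchored precursor.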